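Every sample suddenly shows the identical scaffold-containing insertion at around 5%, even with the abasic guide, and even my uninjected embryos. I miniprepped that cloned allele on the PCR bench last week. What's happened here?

Your miniprep has almost certainly contaminated the genotyping. Uninjected embryos cannot make a scaffold insertion, and a trace of plasmid can rival the genomic copies in an embryo lysate. A steady 5% points to something shared, such as water, primers or lysis buffer, with pipettes next. Carryover of that allele's PCR product would look the same. Index misassignment is only worth pursuing if a library rich in that allele shared the run.

To confirm it, run a no-template control, a lysis buffer blank and an old uninjected lysate with your current reagents. Alongside, test that lysate, a blank and fresh wild-type embryos using new reagents and borrowed pipettes at a clean bench. Use both your usual primers and a vector primer paired with a locus primer. A vector junction product identifies the plasmid, while a blank positive only with the usual primers suggests amplicon carryover. If the old lysate still gives the vector product with clean reagents, the samples themselves are contaminated.

I would discard the open reagents without hunting for the guilty tube, and reorder primers if the stocks were opened there. Wipe the bench, racks and pipette exteriors with fresh 10% household bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA, and autoclaving is unreliable for this. From now on, use filter tips and small aliquots, keep plasmids and PCR products away from the setup area, and sequence a lysis blank with every run.

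Repeat from the original lysates if they test clean, or otherwise from spare embryos or new fin clips. Reamplifying the existing libraries will just carry the contaminant forward. You can exclude that allele for a provisional look at exact insertion rates, but don't compare scaffold incorporation between guides that way, because real events can have the same sequence.

This result is no evidence that the abasic guide has failed, so keep raising those fish, and recheck any carrier calls made since the miniprep.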